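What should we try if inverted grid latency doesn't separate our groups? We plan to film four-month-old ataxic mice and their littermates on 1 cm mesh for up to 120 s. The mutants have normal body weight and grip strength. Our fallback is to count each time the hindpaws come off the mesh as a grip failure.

**Best answer:** Lighter mutants could hide a deficit by hanging more easily, but yours weigh the same as controls.

The trouble is that your fallback penalises something an animal might do because it can. Capable performers probably give up support that unsteady ones can't spare, so counting such moments as errors can reverse a ranking. Your littermates are likely to clamber about and swing by their forepaws while the mutants cling, and the healthy group would come out worse.

Hindlimb release can signal better function, even when latencies match. Have a blinded observer count the occasions when the hindpaws leave and the forepaws hold, and keep these out of any error total. Tally missed grasps and slips leading straight to a fall separately. Also count pauses and sum their duration, reading more as worse. They average under 3 s, so try a minimum of 1 s. The evidence comes from one model, so check within each genotype that more releases go with fewer beam-walking missteps.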